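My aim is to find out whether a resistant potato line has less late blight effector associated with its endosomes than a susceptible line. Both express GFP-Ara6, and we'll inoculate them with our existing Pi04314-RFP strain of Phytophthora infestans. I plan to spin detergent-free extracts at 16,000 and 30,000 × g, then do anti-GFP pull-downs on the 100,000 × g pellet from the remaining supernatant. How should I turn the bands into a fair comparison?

Settle the starting fraction before calculating ratios. In Nicotiana benthamiana, Pi04314 comes down with Ara6 predominantly from the 30,000 × g pellet, although crude blots show both proteins in the faster pellet too. I suspect that it travels in relatively large endosomes. Should potato be similar, you would be comparing your lines on a minor share of the recoverable effector.

For each line, filter one extract and clear it at 1,000 × g for 10 min and 16,000 × g for 40 min. Collect successive pellets at 30,000 and 100,000 × g, allowing 1 h each, and capture them separately. Load eluates from equal tissue weights on the same gel and probe for effector, Ara6 and an endoplasmic reticulum marker. Include an extracellular RFP fusion as a negative control.

For marker-free eluates, divide effector by captured Ara6 across independent infections. Measure total effector too, since poorer colonisation alone can lower the signal. If the same fraction yields clearly more effector in both lines, base your comparison on it. Otherwise, measure and report both fractions for each line.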